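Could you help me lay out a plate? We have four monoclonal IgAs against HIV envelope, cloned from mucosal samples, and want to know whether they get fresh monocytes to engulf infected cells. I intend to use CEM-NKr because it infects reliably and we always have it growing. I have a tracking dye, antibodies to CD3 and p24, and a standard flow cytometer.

Before laying out wells, switch your default target to primary CD4+ T cells. Even well-infected CEM-NKr can leave every dilution at baseline, most likely because monocytes cannot wrap around something larger than themselves. All four IgAs could look useless for that reason alone.

1. Negatively select CD4+ cells from blood and give them 48 hours with phytohemagglutinin. Use them on day three or four after infection, when 10–40% p24 positivity among live cells is ample.
2. Plate 30,000 per well with 0.05–1 µg/mL IgA for 30 minutes at 37°C. Include irrelevant IgA and antibody-free wells.
3. Add 90,000 dyed monocytes, which must express CD89, and wait three hours. Reading before two hours may miss uptake.
4. Wash, label surface CD3, then fix and permeabilize for p24.
5. Gate on the antibody-free wells and subtract the percentage of p24-positive monocytes with irrelevant IgA from each test percentage. Confirm that positives lack surface CD3.

Other groups have had varying results, so reserve pilot rows for your line and compare it directly with the primary cells.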